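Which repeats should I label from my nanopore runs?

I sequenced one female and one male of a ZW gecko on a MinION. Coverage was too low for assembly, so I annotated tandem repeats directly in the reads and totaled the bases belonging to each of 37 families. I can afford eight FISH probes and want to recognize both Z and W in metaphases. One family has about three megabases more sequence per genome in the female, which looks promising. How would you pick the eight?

The usual choice is the eight largest female/male ratios, but that discards useful probes on any sequencer. Genome totals include autosomal copies, which can swamp a bright W block, and they cannot show that equal amounts lie on different arms of Z and W. Even your three-megabase excess could be an autosomal array that differs between two geckos.

Set aside at least four probes without regard to bias. Start with families known from related species' sex chromosomes, then any that cluster with ribosomal DNA. Fill up with clear tandem repeats, mixing your most abundant with some at roughly 0.1–0.25% of the genome. The biggest may just label every centromere, which hybridization will reveal.

For the other places, divide each family's bases by total sequenced bases and compute female/male. Accept ratios ≥ 2, absence from the male, or ratios < 0.75. Try the most abundant in each direction first, but keep rare, strongly female-biased families, which may be W-exclusive.

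This split is a judgment based on few species. Check arm, position, site number and brightness in several geckos per sex, including your sequenced pair.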